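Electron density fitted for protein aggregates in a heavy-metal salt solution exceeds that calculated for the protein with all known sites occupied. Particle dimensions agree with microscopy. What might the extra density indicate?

Most likely, the aggregates hold more metal than the known sites account for. It could be bound weakly to surface carboxylates or new sites between molecules, accumulated as counterions or salt, or present as small hydroxide clusters if the metal hydrolyses at your pH.

Agreement with microscopy supports the size but does not validate the density. First check the absolute calibration, particle concentration and assumed protein volume, and use the actual salt solution's electron density, ideally with dialysate as the background.

Then convert the excess electrons into ions per protein, allowing for displaced water, and compare with ICP on an unwashed pellet, corrected for trapped solution. Uptake that levels off with added metal suggests extra sites, whereas uptake far beyond the available carboxylates suggests accumulated salt, clusters or precipitate.

Accumulated salt survives background subtraction, so a homogeneous fit can greatly overstate binding. Try separate protein-metal, salt and water phases, taking stoichiometry from the protein phase alone. Scattering cannot fix that split uniquely, so check against metal and protein in a washed pellet.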